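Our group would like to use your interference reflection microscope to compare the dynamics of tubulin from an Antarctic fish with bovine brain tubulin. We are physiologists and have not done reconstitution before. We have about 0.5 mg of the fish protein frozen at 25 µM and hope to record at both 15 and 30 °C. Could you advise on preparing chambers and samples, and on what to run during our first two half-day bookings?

I'd use the first booking to get bovine tubulin working and find the fish protein's useful concentration range, and the second for the comparison. You have about 200 µL, enough for roughly 30 reactions of 20 µL at 8 µM. If it is in one tube, divide it into 10 µL aliquots at the first thaw and snap-freeze them.

Beforehand, make GMPCPP-stabilized, biotinylated bovine seeds and practice building 5 to 10 µL channels from biotin-PEG coverslips and double-sided tape. Flow in casein, neutravidin and seeds, washing between each. Silanized glass with anti-biotin antibody and Pluronic F-127 is a good alternative. Use BRB80 with 1 mM GTP, 1 mM DTT and 0.1 mg/mL casein for growth. IRM needs no label. Clarify both tubulins cold (about 100,000 g for 5 to 10 minutes), remeasure their concentrations and match any glycerol carried over. Antarctic fish tubulin can assemble near 0 °C, so work promptly and keep the pellet until you have checked recovery.

In the first session, record bovine tubulin at 10 and 15 µM at 30 °C, then try fish at 1, 3 and 6 µM. Go lower if microtubules appear away from seeds, and higher if seeds stay bare. Take a frame every two seconds for 15 minutes, plus a background image for subtraction. Finish with a fish trial at 15 °C, especially if it aggregated when warm.

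In the second, record three fish concentrations at 15 °C, then at 30 °C with fresh mixes, including bovine at a shared concentration where possible. If their usable ranges don't overlap at 30 °C, run three bovine concentrations too and compare the slopes of growth rate against concentration, which reflect the apparent on-rate constants. Bovine tubulin may not grow at 15 °C, which is itself a useful result. Expect good growth rates from kymographs, but only preliminary catastrophe frequencies, since fish microtubules may rarely shrink.

Test the cooling before you come, measuring inside a dummy chamber. The oil objective largely sets the sample temperature, so allow at least 30 minutes for it to settle and watch for condensation.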